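Dear student,

Seeing no stain from an Alexa647-labelled inhibitor, you might decide that fixed cells lack its target enzyme, BACE1. Yet the same inhibitor carrying Alexa488 stains them well, possibly because each dye makes different contacts with the enzyme. Whenever we attach something to a binder, we measure the whole assembly. Now to your plan.

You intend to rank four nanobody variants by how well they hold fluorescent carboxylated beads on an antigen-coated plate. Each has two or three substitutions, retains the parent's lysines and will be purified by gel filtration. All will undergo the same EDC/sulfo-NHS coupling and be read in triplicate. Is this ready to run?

Each nanobody will be judged through one conjugate, and an attachment can obstruct some binders more than others. Your bead corresponds to the dye, and a dark well to the unstained cell, so you could discard a good nanobody.

On liposomes, a few substitutions can erase a functional protein's signal after this chemistry even with every lysine retained, probably by changing coupling yield or orientation. For beads that is only a suspicion, but I would revise the plan. Give all four and the parent the same Avi-tag away from the binding face, biotinylate it with BirA, and load equal amounts onto one batch of streptavidin beads. Before rejecting any variant on directly coupled beads, measure its binding uncoupled by surface plasmon resonance.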